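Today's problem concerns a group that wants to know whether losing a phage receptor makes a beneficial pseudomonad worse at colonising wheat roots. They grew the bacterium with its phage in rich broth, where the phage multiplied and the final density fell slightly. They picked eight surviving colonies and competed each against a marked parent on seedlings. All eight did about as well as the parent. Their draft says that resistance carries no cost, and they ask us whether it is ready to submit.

Ask yourselves what those eight colonies are. The broth never cleared, so they are probably ordinary sensitive cells. A medium can leave so little receptor exposed that most cells escape, and the group may have competed the parent against itself.

To measure a cost, they first need conditions in which the parent dies. They should follow 10⁵ CFU/mL for 24 hours, with and without an equal number of phage, in rich broth and in MOPS with 20 mM acetate, calcium and iron. They divide the infected curve's area by the control's, and take a medium with a low ratio and obvious clearing.

That medium then serves for precultures, a new selection, three rounds of streaking and every resistance test. Sequencing, loss of adsorption and rescue by complementation establish which isolates lack the receptor. Only those belong on the seedlings.

Do not leave thinking that minimal medium always wins. The evidence is limited, and laboratories report mixed outcomes. Run the curves for your own phage, and keep rich broth whenever it clears.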